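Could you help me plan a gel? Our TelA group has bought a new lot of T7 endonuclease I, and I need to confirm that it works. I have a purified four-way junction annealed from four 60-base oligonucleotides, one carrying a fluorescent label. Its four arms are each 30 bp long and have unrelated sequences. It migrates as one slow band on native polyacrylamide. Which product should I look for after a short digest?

Look for a nicked duplex running near 60 bp. Cutting two opposing strands at the branch point divides your junction into two products, each containing two 30 bp arms.

A different prediction is needed for junctions that hyperactive TelA mutants form at inverted repeats. Those can yield mainly single arms, even when the repeat has an asymmetric centre. Yours is annealed from oligonucleotides and has four unrelated arms, making it an ordinary asymmetric junction. The standard two-strand model applies.

1. Set up the junction in the supplier's buffer with a few dilutions of the new enzyme, and leave one tube without enzyme.
2. Include the old lot at matching dilutions if any remains.
3. Incubate all tubes for the same short time, then stop them with EDTA.
4. Run them on native polyacrylamide beside a 60 bp duplex carrying the same label.

Accept the lot if the slow band converts into a product near that marker while the untreated junction stays intact. Both cleavage directions give the same size here, so one main product band is expected.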